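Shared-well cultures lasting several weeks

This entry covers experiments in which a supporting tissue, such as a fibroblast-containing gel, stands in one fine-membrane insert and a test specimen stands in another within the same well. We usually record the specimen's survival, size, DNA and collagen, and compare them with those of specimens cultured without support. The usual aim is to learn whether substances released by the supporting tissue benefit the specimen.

The usual first move is to cite the pore size and credit secreted factors. However, fibroblasts can reach a neighboring 0.4 µm insert in around three weeks. Evidence is limited and varies among labs, so verify your own setup.

1. Give source cells a stable label or genetic difference, because dyes dilute and shape is ambiguous.
2. Run cell-free gels, plus source tissue beside empty inserts to reveal migration. Clean blanks are insufficient, since specimens might attract cells.
3. Examine floors, walls and specimens weekly, or fix spares, to learn whether benefit precedes arrival.
4. Photograph before rinsing, which can dislodge cells. Stain floors and both membrane faces for nuclei.
5. Most importantly, test the specimen and its surface for the marker, against source and unexposed controls. Incoming cells inflate bulk measurements.
6. Report crossover frequency and results with and without affected wells, to expose any bias. After crossover, try hanging inserts and recheck.
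7. Try filtered conditioned medium, because success supports soluble signaling. Failure does not disprove it.

Without verification, state that contact was not excluded.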